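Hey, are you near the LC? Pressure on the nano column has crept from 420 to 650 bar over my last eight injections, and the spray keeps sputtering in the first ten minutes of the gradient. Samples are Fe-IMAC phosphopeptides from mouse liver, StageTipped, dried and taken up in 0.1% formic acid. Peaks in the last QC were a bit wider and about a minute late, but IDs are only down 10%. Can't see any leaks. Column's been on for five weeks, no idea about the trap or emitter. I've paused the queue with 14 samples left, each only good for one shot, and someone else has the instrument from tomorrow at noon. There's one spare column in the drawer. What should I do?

Keep the queue paused and find the restriction before using the spare. My bet is a partly blocked trap or emitter, followed by the column inlet, from liver residue or stray IMAC or StageTip particles.

At your usual flow and starting solvent, note the pressure as you remove the emitter, then the column, then the trap, depressurizing before opening each fitting. The column should account for most of the pressure, so a big drop across the emitter or trap identifies the culprit. Replace that part, and change the emitter anyway given the sputtering. If the column holds the extra pressure, or has an integrated tip, fit the spare now. High pressure with all three removed points to a line or valve.

Condition a new column with a blank and two digest injections, since fresh surfaces can swallow phosphopeptides. Resume only when pressure, spray and QC retention are back to normal. If the spray still sputters, purge the pumps and check the voltage contact.

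Meanwhile, spin the samples at 16,000 g for ten minutes and transfer them to clean low-bind vials, leaving a little behind. Watch the least valuable one run first. Count back from noon, allowing about three hours for repairs and QC. If all 14 won't fit, run a set balanced across conditions and freeze the rest at −80°C.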